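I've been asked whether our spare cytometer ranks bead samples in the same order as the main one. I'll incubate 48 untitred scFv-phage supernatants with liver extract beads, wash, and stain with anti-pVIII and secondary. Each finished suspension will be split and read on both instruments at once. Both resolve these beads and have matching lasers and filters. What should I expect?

Unmeasured inputs make brightness ambiguous, because more material generally means more nonspecific sticking. With the wash coming first, a high-titre nonbinder may well look bright. If I were choosing binders, I'd want to add anti-pVIII before washing, since free phage probably soak up the excess and so steady the background.

But I'm comparing instruments, and the split comes after staining. Whatever makes a bead bright, both machines receive the same population, so stuck phage can't make them disagree.

I expect closely matching ranks if the spare is sound, with some swaps among near ties and perhaps a different absolute scale. I'll wash and stain as written, then plot the paired geometric means and calculate their rank correlation.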